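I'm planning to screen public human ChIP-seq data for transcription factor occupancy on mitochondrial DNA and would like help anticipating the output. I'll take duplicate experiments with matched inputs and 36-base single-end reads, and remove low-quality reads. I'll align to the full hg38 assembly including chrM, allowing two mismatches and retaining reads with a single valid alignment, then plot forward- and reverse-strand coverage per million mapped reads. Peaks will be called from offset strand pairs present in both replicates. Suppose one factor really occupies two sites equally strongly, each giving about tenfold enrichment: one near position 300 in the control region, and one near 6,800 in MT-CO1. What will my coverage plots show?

I'll follow a fragment from each site. Both are crosslinked, sheared, immunoprecipitated and sequenced equally well, so they reach the aligner equally enriched. Each is now just 36 bases, and survives only if nowhere else in hg38 matches within two mismatches.

The fragment from 6,800 has a near twin. Chromosome 1 carries a nuclear insertion of mitochondrial DNA covering approximately positions 3,900–9,750, including all of MT-CO1, at roughly 98–99% identity. A read therefore differs from that copy by about half a base on average, and needs at least three differences to escape a second valid alignment. I estimate that only a few percent, at most, would manage that. The rest are discarded, however abundant mitochondrial DNA was in the cell. The input loses the same reads, so normalisation cannot restore them, and both replicates will agree on the gap.

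The fragment from 300 fares better, because the control region's nuclear copies are generally more diverged. I do wonder about the variable poly-C tract at 303–315 and the artificial break in the circular genome. These could notch the peak or trim its left tail, but each affects only reads crossing a short stretch, so neither should erase tenfold enrichment.

I therefore expect one clear, possibly ragged peak near 300, with forward reads to the left and reverse reads to the right. Around 6,800, I expect almost no coverage on either strand in ChIP or input, within a trough several kilobases wide, and no called peak. The factor will falsely appear to favour the control region. I would map simulated chrM 36-mers with the same settings to mark the blind regions, then realign to chrM alone or with the nuclear copies masked. High mitochondrial copy number makes a recovered peak likely to be mitochondrial, although longer paired reads or distinguishing bases would be needed to confirm its origin.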